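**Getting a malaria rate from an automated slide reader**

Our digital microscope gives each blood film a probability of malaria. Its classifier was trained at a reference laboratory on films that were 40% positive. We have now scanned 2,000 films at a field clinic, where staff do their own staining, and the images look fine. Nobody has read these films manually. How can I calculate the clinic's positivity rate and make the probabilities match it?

Your films were stained locally, which can shift scores regardless of infection. Expectation-maximisation or confusion-matrix inversion would interpret that shift as changed prevalence, while averaging scores leans towards 40%.

Have expert microscopists read about 400 randomly selected films, blind to the scores. Their positive fraction π gives your rate to roughly ±5 points. Multiply each film's predicted odds by [π/(1 − π)]/(0.40/0.60), then convert back with odds/(1 + odds). How much staining affects your reader is unknown, so check calibration on additional confirmed films.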